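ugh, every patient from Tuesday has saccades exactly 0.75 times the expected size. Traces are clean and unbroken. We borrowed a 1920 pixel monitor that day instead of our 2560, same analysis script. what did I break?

Probably nothing permanent. 1920 divided by 2560 is exactly 0.75, so your script is almost certainly converting Tuesday's pixels to degrees using the usual monitor's settings. The raw data should be fine.

1. Get the borrowed monitor's resolution, the width and height of its visible image, and Tuesday's viewing distance. You need the physical measurements too, because pixel count alone does not determine visual angle.

2. Check how the task placed its targets. If they scaled with the screen, and the physical width and viewing distance matched your usual setup, the eyes moved the normal amount and only the conversion is wrong. If the borrowed screen was narrower, the targets may really have been closer together, and the smaller saccades could be partly or wholly real.

3. Rerun Tuesday from the raw samples with the correct geometry. Multiplying amplitudes by 4/3 is a fair preview if width and distance matched, but velocities were scaled too, so your detection threshold may have missed small saccades and shifted onsets and offsets. Check the vertical scale separately in case the aspect ratios differ.

4. Plot gaze over the target positions for one patient. Fixations should land on the targets, and ordinary prosaccade gain should be around 0.9 to 1.0, unless your patients normally undershoot. If they still miss, check whether the tracker and stimulus software were set to different resolutions, which the file header or task log should show.

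If you cannot recover the geometry, express each saccade as a fraction of the target step in the same screen coordinates, which still gives you a usable gain. If the targets really were at smaller angles, use their actual eccentricities in the analysis, since duration and peak velocity both depend on amplitude.

Before the next patient, check that any settings changed on Tuesday went back with the usual monitor. Then have the script read the geometry from each session's log and stop if it is missing.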